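To mimic a tumour's cystine uptake, biologists engineer cells to make the transporter SLC7A11. Matching the natural amount of protein tends to give too little uptake, probably because other transporters occupy a partner that it needs to reach the cell surface.

The enzyme Cas12a is used to detect a chosen DNA sequence. Unrelated DNA slows it, probably by detaining it at partial matches, so rates in clean buffer mislead. In both cases, the amount supplied overstates the work done, apparently because something else claims a necessary resource.

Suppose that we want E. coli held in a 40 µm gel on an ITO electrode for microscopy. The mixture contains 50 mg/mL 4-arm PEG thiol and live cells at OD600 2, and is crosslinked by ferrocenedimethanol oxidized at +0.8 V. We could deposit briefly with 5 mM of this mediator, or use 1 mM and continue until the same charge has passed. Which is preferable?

The second option assumes that everything the electrode produces reaches one recipient. Where there is a rival, the intended process gets only the remainder. Oxidized mediator is the contested resource here, like the partner protein or the searching enzyme, and the cells probably reduce it before it reaches the thiols. It can then return to the electrode and carry more current, so charge will overstate crosslinking. Unlike delayed DNA detection, the process may barely advance with waiting, since cells could consume a slow supply almost as fast as it arrives.

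Equal charge therefore does not give equal gel. In this formulation, growth is marginal near 2 mM and slight below it, even at modest cell densities. Choose 5 mM, where 60 s gives about 60 µm and thickness follows roughly the square root of time. The required time is 60 × (40/60)², or about 27 s. Label about 0.1% of the PEG fluorescently, and confirm the rinsed thickness by confocal microscopy.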